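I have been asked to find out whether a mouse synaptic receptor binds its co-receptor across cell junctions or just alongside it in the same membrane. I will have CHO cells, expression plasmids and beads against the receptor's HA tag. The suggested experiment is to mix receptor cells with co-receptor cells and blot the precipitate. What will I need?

My band will come from whatever the receptor holds through washing, which could depend on what its own cell expresses. In HEK-293T cells, overexpressed β8 integrin detectably retrieves neighbouring neuropilin 1 only with neuropilin co-expressed. Unquantified blots of one pair can't predict mine, but a blank alone won't settle this.

I'll also mix receptor-plus-co-receptor cells with neighbours carrying a separately detectable orthologue. Empty-vector neighbours will check antibody specificity, and pooled separate lysates will check binding after lysis. I'll withhold any same-membrane-only conclusion until I've read all those lanes.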